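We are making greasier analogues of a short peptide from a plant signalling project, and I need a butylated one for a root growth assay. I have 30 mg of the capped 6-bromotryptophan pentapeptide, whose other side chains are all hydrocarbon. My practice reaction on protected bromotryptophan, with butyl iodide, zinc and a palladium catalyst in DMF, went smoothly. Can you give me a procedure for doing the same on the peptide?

Keep your reagents, but use DMF with some DMSO in it. A protected amino acid dissolves easily in DMF, so your practice run did not test the main risk. Hydrophobic pentapeptides can dissolve poorly, and then tend to stall and exchange bromine for hydrogen. Heat and extra reagents are not dependable remedies. Neat DMSO dissolves them, but a DMF-rich blend tends to give more product, perhaps because DMSO binds the metals.

1. Check that a little peptide dissolves in 3:2 DMF/DMSO at the intended concentration. If you can spare enough, run small reactions in both 3:2 and 3:1, since the ratios have had little testing. The latter can work even with some solid remaining.
2. Stir zinc dust for about four minutes in 2% aqueous HCl. Rinse it quickly with water, ethanol, acetone and dry ether. Dry it under vacuum at 100 °C for an hour, keep it under argon, and redry it for 30 minutes before use.
3. Dissolve the peptide in your chosen anhydrous blend and bubble argon through it for 30 minutes.
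4. Put 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 in a vial under argon. Add solvent, four to five equivalents of butyl iodide and finally the peptide solution.
5. Purge for five minutes, seal, and stir hard at 40 °C for 24–48 hours.
6. Run LC-MS and integrate the product, the bromide and the debrominated peptide separately at 220 nm. The last is 78 Da lighter than the bromine-79 starting material. Aim for 80–90% product and less than 10% debromination. If you are far from that, look again at dissolution and dryness before adding anything.
7. Centrifuge the cooled mixture, purify by reversed-phase HPLC, and confirm purity by NMR before treating your seedlings.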